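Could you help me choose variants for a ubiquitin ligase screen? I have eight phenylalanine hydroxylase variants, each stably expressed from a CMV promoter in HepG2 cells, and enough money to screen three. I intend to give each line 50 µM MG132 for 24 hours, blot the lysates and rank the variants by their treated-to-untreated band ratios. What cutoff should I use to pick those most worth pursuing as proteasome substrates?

Before setting a cutoff, measure each variant's mRNA, with and without drug, by RT-qPCR on DNase-treated RNA. Your regimen lowers both the transcript and the protein of CMV-driven serum amyloid A in chicken LMH cells. That isn't established for your lines, but if it happens, a real substrate could rank last simply because less is made. Rank by band ratio only where the inhibitor works, cells stay healthy and mRNA holds. For any variant whose mRNA falls, discard the ratio and measure turnover in a short chase before choosing your three.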